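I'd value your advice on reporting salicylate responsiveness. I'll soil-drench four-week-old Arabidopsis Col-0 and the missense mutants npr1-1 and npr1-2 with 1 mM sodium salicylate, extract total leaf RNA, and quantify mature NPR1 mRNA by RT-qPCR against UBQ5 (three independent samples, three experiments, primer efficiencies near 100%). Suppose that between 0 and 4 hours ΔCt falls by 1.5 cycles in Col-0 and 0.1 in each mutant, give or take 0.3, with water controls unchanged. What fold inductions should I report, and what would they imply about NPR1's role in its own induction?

With efficiencies near 100%, each cycle represents a doubling, so your fold induction is two raised to the fall in ΔCt. The unchanged water controls make drenching or time of day an unlikely explanation for the rise in Col-0.

Because mature mRNA reflects decay as well as synthesis, it is worth asking whether unstable mutant transcripts could conceal induction. A constitutively shorter half-life would lower both the starting and induced levels, however, and so cancel from the fold change. It would actually bring the transcript to its new level sooner. To hide a wild-type response, salicylate would have to accelerate decay specifically in the mutants, by roughly two- to threefold, almost exactly offsetting transcription in both. These are two different missense alleles, with no premature stop to invite nonsense-mediated decay, so that coincidence is unlikely and I wouldn't hold up the conclusion for it.

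Report about 2.8-fold induction in Col-0 and 1.1-fold in each mutant. Carrying through your 0.3 cycles gives ranges of about 2.3 to 3.5 and 0.9 to 1.3, respectively, and you should state what that error represents. The mutants therefore show no detectable induction, and the Col-0 response is about 2.6 times theirs. Agreement between the two alleles supports the conclusion that functional NPR1 is needed for normal salicylate-induced accumulation of its own mRNA at four hours. That is consistent with positive autoregulation, although it does not establish whether NPR1 acts at its own promoter or through downstream factors.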